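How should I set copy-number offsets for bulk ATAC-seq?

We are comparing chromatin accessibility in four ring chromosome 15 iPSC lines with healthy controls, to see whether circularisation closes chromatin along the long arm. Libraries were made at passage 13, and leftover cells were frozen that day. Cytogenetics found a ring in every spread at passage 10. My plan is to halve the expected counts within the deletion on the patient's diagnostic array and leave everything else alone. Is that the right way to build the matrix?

Build a separate column for each line from DNA in those leftover cells. A segment missing from the ring yields fewer reads, which your current offsets would present as closed chromatin. Such losses can arise after reprogramming and cover much of the chromosome, even though every spread still contains a ring. The diagnostic array and the karyotypes together cannot exclude them.

Put each sample on a copy-number array that includes SNPs, and segment it alongside the patient's profile. Estimate noise and signal compression from regions whose dosage is known. A segment with corrected log2 ratio L has C = 2 × 2^L copies on average. Multiply each peak's usual normalisation factor by C/2, so a region at 1.5 copies gets a multiplier of 0.75. Do not estimate C from the peak counts, since that could erase the broad closing you want to detect.

Then check for gains elsewhere and for two copies of chromosome 15 with no heterozygosity. The latter indicates that a duplicated normal homologue has displaced the ring, so that culture no longer belongs in your ring group, whatever passage 10 showed.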